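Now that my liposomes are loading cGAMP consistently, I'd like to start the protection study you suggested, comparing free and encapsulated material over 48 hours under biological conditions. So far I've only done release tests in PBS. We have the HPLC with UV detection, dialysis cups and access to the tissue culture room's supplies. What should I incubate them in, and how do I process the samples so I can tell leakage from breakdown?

Use culture medium with 10% ordinary FBS at 37°C, preferably not heat-inactivated, because serum ENPP1 supplies the degrading activity. Avoid charcoal-stripped FBS, which can lack that activity and leave free cGAMP looking as stable as encapsulated. Choose phenol red-free medium for cleaner chromatograms. First confirm that free cGAMP mostly disappears overnight at your working concentration, perhaps 50 µM. If it doesn't, try 50% serum or add recombinant ENPP1.

Run free cGAMP, loaded liposomes and free cGAMP plus empty liposomes in triplicate, with and without serum. Remove unencapsulated material beforehand, and sample at 0, 2, 6, 24 and 48 hours into EDTA (10 mM final) on ice to stop hydrolysis.

Split each sample before freezing, which ruptures liposomes. For total intact cGAMP, add four volumes of methanol, vortex, chill, spin, dry the supernatant and redissolve in mobile phase. Dialyze the other half cold against excess PBS with EDTA using a 10 to 20 kDa cutoff, then extract the retained material identically, correcting for volume changes. Your empty-liposome mixture shows how long clearance takes and checks extraction recovery. If dialysis is too slow, use a size-exclusion spin column.

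Read at 260 nm against standards extracted from the same medium, including a blank for overlapping serum peaks. Falling retained cGAMP measures leakage, total minus retained is leaked but intact, and falling total measures breakdown. Leaked cGAMP can vanish quickly in serum, so finding none outside doesn't prove the liposomes are tight.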